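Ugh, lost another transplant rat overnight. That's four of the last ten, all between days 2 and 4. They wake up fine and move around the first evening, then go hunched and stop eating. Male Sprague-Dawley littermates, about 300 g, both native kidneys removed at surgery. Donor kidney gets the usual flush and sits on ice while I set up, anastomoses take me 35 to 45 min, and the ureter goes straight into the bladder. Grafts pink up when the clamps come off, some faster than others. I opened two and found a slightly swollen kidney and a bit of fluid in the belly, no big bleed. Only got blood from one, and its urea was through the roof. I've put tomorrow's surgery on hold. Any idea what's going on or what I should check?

Sorry, that's a rough run. My first suspect is a urine leak at the bladder join or from a dying ureter tip, given the timing, belly fluid and urea. Next is ischemic graft failure, since 35 to 45 minutes of sewing lets the kidney warm up and there's no native kidney to cover. Ureteral obstruction and late thrombosis come after that. Sprague-Dawley littermates can reject, but day 2 to 4 is early for it.

The quickest test is creatinine in belly fluid and serum from the next sick rat. Fluid at twice the serum level or more strongly suggests urine. At necropsy, before moving anything, gently fill the bladder with dilute methylene blue and watch the join, then inspect the whole ureter. A dilated ureter and pelvis mean obstruction. Open both anastomoses for clot, especially if the graft is dark, and fix the kidney for histology. Tubular necrosis with open vessels and an intact, undilated ureter points to ischemia. Check last night's rat if you still have it, and see whether the deaths had the longest sewing times or slowest pinking.

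For a leak or blockage, keep the ureter short but slack, leave its fat on to preserve the blood supply, and check for twists. If it recurs, try a short stent or a bladder patch. For ischemia, expose the recipient's vessels before taking the graft, use UW or HTK at 4°C, keep cold wet gauze on the kidney while sewing, and work toward 30 minutes. If your usual flush is saline, it can add tubular injury even during a short spell on ice, probably by promoting cell swelling. That may not hold in every lab, so check whether switching lowers day 1 creatinine at similar sewing times. For clot, look for a narrowed anastomosis or caught back wall.

Pausing was sensible. Check the survivors today, give warm subcutaneous saline if they're dry, and agree endpoints with your vet, since a hunched rat that stops eating should be sampled and euthanized before the night. When you restart, if your protocol allows, leave one native kidney until day 5 to 7. That carries the rat through early graft injury and lets you inspect the graft, though it won't protect against a leak.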